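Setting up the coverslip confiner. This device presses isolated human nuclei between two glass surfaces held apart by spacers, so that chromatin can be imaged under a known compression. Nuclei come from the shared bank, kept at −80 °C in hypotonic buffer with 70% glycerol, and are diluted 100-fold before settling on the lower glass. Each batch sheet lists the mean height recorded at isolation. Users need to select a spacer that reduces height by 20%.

1. Treat the listed height as provisional. Banked nuclei can remain about a third shorter after dilution, so a lid set from that figure may never touch them.
2. Measure at least 20 thawed, adhered nuclei by calibrated image stack at your working delay. The expected loss is poorly established and may vary between lines.
3. Choose a spacer of 0.8 times this measured height, because compression depends on present size.
4. Compare only batches stored alike, since the same gap would squeeze fresh nuclei harder.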